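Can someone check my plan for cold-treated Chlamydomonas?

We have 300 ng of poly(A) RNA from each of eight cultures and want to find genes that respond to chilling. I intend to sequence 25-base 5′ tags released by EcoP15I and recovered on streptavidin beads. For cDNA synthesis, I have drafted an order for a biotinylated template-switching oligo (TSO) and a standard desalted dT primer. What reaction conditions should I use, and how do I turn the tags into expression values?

Change the order first: the dT primer should carry 5′ biotin-TEG, followed by an EcoP15I site and a 20-base dT stretch. The TSO gets 5′ biotin-TEG, its own distinct handle and an EcoP15I site.

Reserving biotin for the TSO sounds cleaner, but an ordinary dT primer can produce artifacts containing its sequence that persist into the library. Modifying its 5′ end reduces them. The extra poly(A)-end material on your beads has no TSO handle and should fall behind during PCR. The evidence is sparse and gives no effect size, so measure the share of pilot reads matching the primer on either strand before discarding anything.

Your RNA exceeds the 100 ng minimum. Use each oligo at about 1.2 µM, hydrolyze the RNA after reverse transcription, and run about three PCR cycles with two biotin-TEG primers. After digestion and capture, attach an adaptor with a degenerate two-base 5′ overhang. Run about twelve adaptor-to-handle cycles, excise the tag-plus-adaptors band and read from the ligated side.

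Expression is 1,000,000 × gene tags ÷ all mapped tags, without length correction. Verify chilling responses by qRT-PCR.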